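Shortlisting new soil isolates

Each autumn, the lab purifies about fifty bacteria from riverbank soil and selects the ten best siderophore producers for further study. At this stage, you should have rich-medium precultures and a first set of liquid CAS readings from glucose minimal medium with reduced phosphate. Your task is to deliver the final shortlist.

1. Grow washed cells without added iron on glucose and succinate side by side, adding a benzoate series when practical. Strong producers can appear negative on either substrate alone.
2. Check several isolates at 70 mM and 7 mM phosphate, and use the more productive level. Cutting phosphate can more than halve output.
3. Before assaying full-phosphate cultures, add four volumes of water to both supernatant and blank. This reduces interference without restricting growth.
4. Shortlist by best titer across media, allowing for dilution, because isolates favor different substrates.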